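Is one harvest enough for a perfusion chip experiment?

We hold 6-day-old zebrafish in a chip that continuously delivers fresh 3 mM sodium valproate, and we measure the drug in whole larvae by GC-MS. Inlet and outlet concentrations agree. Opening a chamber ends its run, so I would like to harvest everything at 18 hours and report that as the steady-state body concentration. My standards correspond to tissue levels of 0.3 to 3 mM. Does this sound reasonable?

Assign separate chambers to early harvests, above all one at 1 hour. A full series would be 5 minutes, 30 minutes, and 1, 3, 8 and 18 hours, with at least six fish per pool, run on three days.

Perfusion holds the water constant, but body concentration also depends on absorption and clearance, and both can shift in animals whose liver and kidneys already work. Plan for levels of roughly 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours. Your proposed steady state could thus be a third of the earlier exposure. Not every lab sees such a fall, so let your own series decide whether a plateau exists.

Your standards are also probably too high. Expect only around 1–3% of the perfusate concentration inside the fish, and calibrate in larval matrix for 3–300 µM in tissue, allowing for extraction dilution. Rinse each pool for 15 seconds in 1% bovine serum albumin, and measure carryover in fish that were only dipped and rinsed. If levels drop, examine health, outlet pH and metabolites before blaming metabolism.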